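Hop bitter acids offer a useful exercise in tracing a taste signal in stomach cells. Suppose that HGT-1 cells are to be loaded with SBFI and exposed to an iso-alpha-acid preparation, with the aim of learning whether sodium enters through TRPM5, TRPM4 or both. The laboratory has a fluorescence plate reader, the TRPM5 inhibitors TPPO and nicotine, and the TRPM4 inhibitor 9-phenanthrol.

Most people would begin by adding a generous dose of TPPO to the hop acids and looking for a weaker response. In these cells, however, 500 μM TPPO is by itself about as effective as caffeine at raising the SBFI signal. Applied with caffeine, it yields roughly twice the response, whereas TRPM5 knockdown eliminates most of caffeine's effect. TPPO's action on other channels and an effect of its solvent are both candidate causes. An undiminished hop response would therefore be no reason to reject TRPM5.

Changing inhibitors brings other difficulties. Nicotine at 5 μM cuts the caffeine response by about half, but it also depresses the resting signal, so some of that apparent inhibition might be a change in baseline. The spectrum of 9-phenanthrol overlaps that of SBFI, and some of the compound stays behind after washing.

The essential step is to observe each inhibitor without stimulation. Lay out a single experiment containing matched solvent, hop acids, inhibitor, and inhibitor with hop acids. Use three inhibitor concentrations, with the planned one as the highest, and include inhibitor wells with no SBFI. Seek a concentration that ought to block while leaving the resting signal and dye-free background untouched.

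At that concentration, compare (inhibitor with hop acids − inhibitor) against (hop acids − solvent). A smaller first term is supporting evidence that the channel takes part.

Where no concentration meets the conditions, transfect separate cultures with siRNA against TRPM4 and TRPM5. Confirm each knockdown, then compare hop responses with mock and non-targeting controls. Silencing of around 40% for TRPM4 and 70% for TRPM5 can be sufficient. Proton secretion offers another readout, since antagonists and knockdown of either channel both reduce it when caffeine is the stimulus.

For the hop acids, run the three-concentration plate first, keep any inhibitor dose that passes, and use siRNA for whichever channel is left without one.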